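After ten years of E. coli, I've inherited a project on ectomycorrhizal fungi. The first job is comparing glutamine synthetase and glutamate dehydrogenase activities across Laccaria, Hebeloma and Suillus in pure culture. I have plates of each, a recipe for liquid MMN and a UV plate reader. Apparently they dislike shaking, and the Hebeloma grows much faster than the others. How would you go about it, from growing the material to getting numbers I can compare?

I'd grow still mats, harvest each species at a similar level of remaining nitrogen rather than on the same day, and assay both enzymes from one fresh extract.

1. Put three 5 mm margin plugs in 25 mL of MMN per 100 mL flask, in the dark at 22 to 24 °C. Omit malt extract so that ammonium is the nitrogen source. Let the plugs regrow on agar for a few days first, since fuzzy plugs start and float better.

2. Run a pilot, following dry weight, ammonium, glucose and pH. Ammonium depletion changes both enzymes, and mats may keep gaining weight after it runs out, so choose the harvest from the medium. About half the ammonium remaining, with glucose to spare, is a reasonable starting target. Allow roughly 10 to 14 days for Hebeloma and two to four weeks for the others, but start sampling while the mats are small. If the pH falls below 4, include 25 mM MES at pH 5.5.

3. Grow five flasks per species, or more if small mats need pooling, staggering the starts. Give all of them fresh medium 24 hours before harvest, then remove the plugs, rinse, blot, weigh and freeze in liquid nitrogen. Plugs vary in vigor, so check each flask's ammonium at the medium change and at harvest, and exclude any that ran low.

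4. Grind 100 to 200 mg frozen and extract in 1 mL of cold 50 mM Tris at pH 7.8, with 5 mM magnesium sulfate, 1 mM EDTA, 2 mM DTT, 10% glycerol and 2% PVPP to bind Suillus phenolics. Spin at 15,000 g for 15 minutes and desalt.

5. Follow GDH at 340 nm and 30 °C, with 100 mM ammonium chloride, 10 mM 2-oxoglutarate and 0.2 mM NADPH at pH 7.8. Run NADH separately, because these fungi can also have an NAD-dependent enzyme. Subtract blanks lacking ammonium.

6. Measure GS by glutamyl hydroxamate formation from glutamate, hydroxylamine and ATP, reading at 540 nm after adding acidic ferric chloride. Include standards and blanks lacking ATP. The transferase assay is more sensitive if signals are weak, though less physiological.

7. Check linearity with time and extract volume, correct for path length, and report nmol/min/mg of Bradford protein.

If a species grows poorly in liquid, grow all three on cellophane over MMN agar and peel them off.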